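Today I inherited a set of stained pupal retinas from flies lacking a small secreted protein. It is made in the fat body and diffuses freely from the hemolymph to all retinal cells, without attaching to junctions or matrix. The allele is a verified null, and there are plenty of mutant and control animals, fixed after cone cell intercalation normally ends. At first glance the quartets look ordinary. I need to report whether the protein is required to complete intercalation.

Is the whole-animal comparison enough? It can mislead for an adhesion protein, because each cell carries its own supply and competing junctions may respond to relative amounts. Removing such a protein everywhere can leave the balance undisturbed. In that case I would want clones, scored by the positions of mutant cells in and around each quartet.

This protein, though, arrives from another organ and diffuses freely. A mutant cone cell in a mosaic eye would receive the same supply as its wild-type neighbor, so retinal clones would create no difference between them. The homozygous null actually removes the protein, which makes it the right test.

I'll code the slides and score each quartet as retaining its old junction, stalled at a four-way vertex, completed or abnormally arranged. Then I'll calculate the defective fraction per animal and compare genotypes, giving a confidence interval for the difference. If the scores bear out my first impression and the interval is narrow, I'll report that the protein is not required to complete cone cell intercalation under these conditions.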